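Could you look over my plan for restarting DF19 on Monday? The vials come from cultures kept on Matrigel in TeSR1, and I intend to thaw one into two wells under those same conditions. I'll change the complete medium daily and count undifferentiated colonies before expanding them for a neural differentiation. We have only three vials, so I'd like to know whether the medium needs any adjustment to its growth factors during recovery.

Leave the growth factors as they are. Added bFGF does suppress recovery when cells grown without it on human adipose mesenchymal feeders are frozen singly and thawed back onto those feeders. Yours are feeder-free in TeSR1, which relies on its bFGF to keep them undifferentiated, so removing it would invite differentiation.

Coat the two wells beforehand, thaw quickly, wash out the cryoprotectant and plate according to your normal protocol. Check markers and karyotype before the neural work. From Monday onwards, feed daily with complete TeSR1.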